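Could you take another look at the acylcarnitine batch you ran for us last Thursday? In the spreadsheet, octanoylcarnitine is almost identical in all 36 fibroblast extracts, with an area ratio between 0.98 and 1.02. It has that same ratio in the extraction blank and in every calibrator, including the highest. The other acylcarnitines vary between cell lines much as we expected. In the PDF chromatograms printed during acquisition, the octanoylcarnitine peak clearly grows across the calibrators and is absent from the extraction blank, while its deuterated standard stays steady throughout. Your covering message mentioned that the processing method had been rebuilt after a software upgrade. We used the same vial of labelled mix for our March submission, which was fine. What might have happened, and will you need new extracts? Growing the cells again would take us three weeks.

You shouldn't need new extracts. This looks like an error in our rebuilt processing method, most likely that octanoylcarnitine has been assigned its deuterated standard's transition. The software would then divide the standard's peak by itself, giving about 1 in everything, including the blank, with slight differences in integration explaining the scatter. The PDFs show that both signals were acquired properly, and nothing points to your labelled mix. I'm sorry this reached you, as the calibrators should have alerted us.

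I'll compare the method with the March version and check that the analyte uses m/z 288 to 85 and the standard, if d3, uses 291 to 85. Nearly identical exported areas for the two in the blank would confirm it. If the assignments are right, I'll check whether the export is pulling the wrong column.

I'll then reprocess Thursday's raw files, confirming that the blank is clear, the calibrators rise properly and the controls pass. I'll also check every other acylcarnitine's transition and standard pairing, since a wrong assignment can still give plausible numbers. If the new software won't cooperate, I can integrate the raw traces separately.

Please set the current spreadsheet aside until I send the corrected one. Keep any leftover extract frozen as a precaution, but there's no reason to start growing cells.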